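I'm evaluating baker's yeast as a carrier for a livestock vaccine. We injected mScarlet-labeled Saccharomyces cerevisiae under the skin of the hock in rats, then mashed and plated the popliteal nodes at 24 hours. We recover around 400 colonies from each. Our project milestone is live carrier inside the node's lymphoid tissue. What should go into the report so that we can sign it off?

Your report needs a tally of where the yeast sit. Cells stranded in incoming lymph vessels or on the capsule go into the same tube as the node and grow just as well. With bacteria, such stragglers can account for up to about a thousand colonies. That figure is thinly supported and may differ for yeast, so measure the split in your own rats.

Inject another cohort, plating some nodes at 24 hours and fixing matched ones with their fat still attached. Take 10 µm frozen sections from multiple levels. Mark B-cell and T-cell areas with antibodies validated in rats, avoiding the mScarlet channel, and include animals given unlabeled yeast to reveal autofluorescence.

Photograph each slice from edge to edge. Score each intact yeast cell as lying in attached tissue, in the capsule or the sinus beneath it, in a B-cell area, or in a T-cell area. Tabulate these by rat, with the proportion in lymphocyte areas.

Sign off only if yeast appear in those areas and the matched nodes grow colonies.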